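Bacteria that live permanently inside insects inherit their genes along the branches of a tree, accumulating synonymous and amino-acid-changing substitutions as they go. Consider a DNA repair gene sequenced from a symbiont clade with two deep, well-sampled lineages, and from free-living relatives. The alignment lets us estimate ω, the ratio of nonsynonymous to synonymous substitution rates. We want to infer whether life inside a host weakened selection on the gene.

Each lineage accumulates substitutions under its own selection, so write ω(A) = ω(reference)^K_A and ω(B) = ω(reference)^K_B. Exponents below 1 represent relaxation.

A pooled RELAX fit imposes K_A = K_B = K, approximately maximising the summed log-likelihoods, ℓ_A(K) + ℓ_B(K). The more informative lineage therefore dominates, and K can significantly exceed 1 even when K_B is well below 1.

It follows that each exponent needs its own estimate. Test each lineage against the same explicit free-living reference, with the other unlabelled, and correct for two tests. Report a common direction only when the estimates agree.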